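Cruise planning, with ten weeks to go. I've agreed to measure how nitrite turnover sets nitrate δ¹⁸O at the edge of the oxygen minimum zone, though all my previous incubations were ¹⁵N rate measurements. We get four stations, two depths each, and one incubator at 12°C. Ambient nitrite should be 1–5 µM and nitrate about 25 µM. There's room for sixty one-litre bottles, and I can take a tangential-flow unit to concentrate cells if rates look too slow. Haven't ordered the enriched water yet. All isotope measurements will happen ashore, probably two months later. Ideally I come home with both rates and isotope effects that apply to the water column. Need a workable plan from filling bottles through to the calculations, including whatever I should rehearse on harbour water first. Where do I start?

Start with a signal calculation, then order the water this week. Oxidation at 50 nM per day adds under 1% to your nitrate in three days. Tracers can give rates and oxygen transfer, but isotope effects will probably need concentrated cells and depth profiles.

At each depth, I'd fill two bottles with ¹⁵N-nitrite (about 0.5 µM added), four with labelled water (duplicates near +250 and +1000‰), and one filtered control at +1000‰. That uses 56 bottles and about 65 g of 97% ¹⁸O water, so order extra for rehearsals. Use the last four for one concentrate split across unlabelled, +25, +55 and +110‰ water, aiming to consume over half the nitrite. Their rates won't represent the water column.

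Overflow bottles, hold oxygen near ambient, monitor it with optodes, and incubate in darkness. Sample at 0, 12, 24, 48 and 72 hours, replacing withdrawals with helium.

Preservation is the main risk, because nitrite keeps exchanging oxygen. Filter immediately, freeze one split at about pH 12 alongside nitrite standards, and treat the nitrate split with sulfamic acid, neutralising before freezing. Save water for δ¹⁸O, and collect natural-abundance profiles away from tracers.

Rehearse everything on spiked harbour water now, including six weeks' storage, oxygen leaks and cell recovery.

Ashore, get oxidation from ¹⁵N and abiotic exchange from controls, then fit oxygen transfer. Fit the concentrate bottles separately before pooling, because if the cells speed up exchange, fitted isotope effects can drift with the label. If they drift, favour the unlabelled estimate and report the range as uncertainty. Correct to in situ temperature and test against the profiles, using published isotope effects if yours are unconstrained.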